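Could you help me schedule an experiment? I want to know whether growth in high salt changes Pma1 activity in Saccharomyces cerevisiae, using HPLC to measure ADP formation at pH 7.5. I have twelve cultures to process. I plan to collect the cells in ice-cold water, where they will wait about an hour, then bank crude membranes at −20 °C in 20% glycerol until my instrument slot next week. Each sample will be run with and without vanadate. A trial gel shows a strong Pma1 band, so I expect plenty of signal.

Move the membrane preparations to the days you have the instrument. The wait in water starves the cells, which takes away about 80% of Pma1 activity, and banking takes away about half despite the glycerol. With both, even a strong band may come with no measurable pumping enzyme activity. You could easily miss this, because oligomycin-sensitive ATPases would still respond to vanadate.

1. Divide the cultures into batches you can finish in a day, with salt-grown and control cultures in each. Lyse promptly after harvest. The fresh, unstarved controls also serve as positive controls.

2. Reserve separate portions for protein determination and gels. Keep the activity samples on ice and assay them that day.

3. Size the reactions using nmol ADP = specific activity × mg protein × minutes. Assuming roughly 100 nmol/min/mg for fresh, unstarved material, 10 µg for 60 minutes at 30 °C gives about 60 nmol. Prepare standards covering 0–100 nmol per reaction, with several below 10.

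4. Give every preparation replicate tubes containing no inhibitor, 400 µM vanadate or 40 µM oligomycin. Keep the oligomycin tubes even if your buffer contains azide, nitrate and molybdate. Include a membrane-free blank, since ATP stocks contain some ADP.

5. Compute Pma1 activity as (uninhibited rate − vanadate rate) − (uninhibited rate − oligomycin rate), and compare growth conditions using that value. The correction fails in strains with oligomycin-resistant transporter variants.

6. Call any value within replicate scatter undetectable, and make that preparation again. Extending the incubation builds up background too.

My loss estimates have a limited basis: crude membranes from one lineage, held for days at −20 °C and assayed at pH 7.5. Purification, storage at −80 °C or assaying near pH 6 may give you considerably more activity. If banking is unavoidable, first split an unstarved preparation and measure it both fresh and after your intended storage.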